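This method is for determining what polysulfide does to protein cysteines using maleimide-PEG (MalPEG) gel shifts. A PEGylated monomer that loses its PEG with DTT is usually read as a preexisting persulfide, but the same sample can run partly or entirely as a dimer when left unlabeled. In single-cysteine variants of the homodimeric bacterial repressor SoxR, labeled without removing polysulfide, this dimer band disappears after MalPEG. The labeled lanes alone give no hint of it.

Polysulfide adds sulfur to the cysteine in these variants, and the label attaches through a reducible S-S bond. Which lane reflects the form in solution is uncertain. An intersubunit sulfur bridge may break during labeling, or MalPEG may cap persulfides that would otherwise crosslink during gel preparation. Residual polysulfide could also open an ordinary disulfide, with MalPEG trapping the products.

Compare three aliquots of treated protein: unlabeled, MalPEG-labeled, and labeled then reduced. One way is to treat 22 µM protein with 0.5 mM polysulfide in 100 mM Tris-HCl, pH 8.0, and 150 mM NaCl. Add 5 mM MalPEG (10 kDa), then 1 mM DTT, raising DTT above the MalPEG concentration if the label persists. Allow 15 minutes at 30 °C per reagent, and run the samples unboiled on non-reducing SDS-PAGE.

If a dimer disappears with labeling, repeat the comparison after desalting, and include a PEG-free aliquot stopped with N-ethylmaleimide in the loading buffer. If the dimer survives both steps but still yields to MalPEG, use the unlabeled lane as your first estimate of crosslinking. If the quench removes it, require acid-quenched intact LC-MS evidence before calling it preexisting.

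Confirm added sulfur by measuring intact masses with and without 5 mM iodoacetamide. Each sulfur adds 32 Da and each alkylation 57 Da, giving 89 Da for a trapped persulfide. Monomer masses do not identify a dimer's linkage.

Not every bridge behaves this way. Wild-type SoxR forms an intramolecular sulfur bridge between its two cysteines, runs as a monomer and resists labeling. A copper-oxidized variant dimer also resists MalPEG in the absence of polysulfide, although that contrast does not identify the polysulfide-induced linkage. Where the unlabeled sample already runs as a monomer, the dimer concern does not apply, and the usual reading is reasonable for a single-cysteine protein.

By default, include the inexpensive unlabeled lane for every protein, variant, sulfur donor and alkylator. If that lane is missing or the disagreement is unresolved, report a DTT-reversible adduct consistent with either a persulfide or a labile sulfur bridge.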